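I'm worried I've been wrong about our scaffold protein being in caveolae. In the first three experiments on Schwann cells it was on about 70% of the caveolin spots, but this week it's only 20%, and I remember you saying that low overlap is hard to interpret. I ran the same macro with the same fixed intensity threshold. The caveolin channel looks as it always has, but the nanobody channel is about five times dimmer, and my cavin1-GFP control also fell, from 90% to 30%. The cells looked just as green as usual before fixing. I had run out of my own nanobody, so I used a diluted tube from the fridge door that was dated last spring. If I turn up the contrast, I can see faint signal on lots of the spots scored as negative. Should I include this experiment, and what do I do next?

Leave this experiment out, because it looks like a failed stain and gives you no good reason to doubt the first three. Cavin1 should be on caveolae whatever your scaffold does, and it fell by almost the same proportion. Low overlap is hard to interpret when detection is poor, and a fivefold dimmer signal will push real spots below a fixed threshold, which fits the faint signal you can see.

The old nanobody is much the likeliest cause, since the GFP and caveolin looked normal. Dilute protein sticks to the tube and deteriorates over months, and this tube may also have been weaker than you assumed. The other possibility is a change in that channel's laser power or detector settings. Compare the image metadata and reimage an earlier slide, if you have one. If it is still bright, the microscope is fine.

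Next, get fresh nanobody and stain two cavin1-GFP coverslips side by side, one with the fresh stock at your usual concentration and one with the old tube. Include scaffold coverslips with the fresh stock so that the test doubles as your replacement experiment. If the control returns to about 90%, trust the scaffold result from that run, which I'd expect to be near 70%. If both stocks are dim and the microscope checks out, make fresh fixative and permeabilization buffer, since overfixation or poor access can weaken labeling.

Don't lower the threshold to rescue this week's data, as that also admits noise and makes the runs incomparable. Keep the files and record that you excluded the run because its positive control failed. Set a pass mark for all future runs now, such as at least 80% cavin1 overlap with brightness in the usual range.

When the new nanobody arrives, freeze it in small concentrated aliquots as the supplier directs, protect it from light, and dilute it into BSA-containing buffer on the day.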